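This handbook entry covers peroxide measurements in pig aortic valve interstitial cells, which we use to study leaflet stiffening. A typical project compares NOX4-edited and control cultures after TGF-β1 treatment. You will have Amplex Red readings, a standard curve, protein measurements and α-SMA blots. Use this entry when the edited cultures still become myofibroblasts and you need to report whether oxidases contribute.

1. Compare absolute rates before anything else. Calculate H₂O₂ / (mg protein × hours) for each genotype, treated and untreated. Dividing by each genotype's vehicle value conceals a knockout that has lost its TGF-β response but runs high constantly.
2. Measure partner subunits alongside all NOX and DUOX isoforms. Include CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, and blot any changes. NOX1 can sustain a raised baseline at unchanged expression while p22phox climbs, although that causal link is unproven.
3. Give the knockout about 2.5 µM diphenyleneiodonium, reading H₂O₂ at 24 hours and markers at 48. Check viability, because it also inhibits other flavoproteins.
4. Silence the candidate with siRNA, since stable double knockouts may fail. Require both peroxide and marker induction to drop.
5. Repeat with single and paired knockdowns in unedited cells and a second line, to exclude adaptation to editing. Report redundancy only if the tests agree.

This compensation is known from liver stellate cells, and findings elsewhere are mixed, so verify it in your valve cultures.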